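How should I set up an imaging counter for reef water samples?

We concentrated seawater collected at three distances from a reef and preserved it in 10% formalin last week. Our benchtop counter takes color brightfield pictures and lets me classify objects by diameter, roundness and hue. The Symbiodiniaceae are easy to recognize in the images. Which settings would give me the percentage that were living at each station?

Use hue, after adding trypan blue to a final 0.16% for five minutes. Roundness would pass dead cells that kept their shape. Although formalin has killed everything, Symbiodiniaceae that entered it alive reportedly still resist brief staining and remain golden-brown, whereas those already dead turn blue. Identify symbionts by size and appearance, then report brown/(brown + blue) as the fraction alive at fixation.

Evidence for this is limited, so set your color threshold with healthy and heat-killed symbionts, fixed and stored like your samples, and confirm that the counter recovers known mixtures.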